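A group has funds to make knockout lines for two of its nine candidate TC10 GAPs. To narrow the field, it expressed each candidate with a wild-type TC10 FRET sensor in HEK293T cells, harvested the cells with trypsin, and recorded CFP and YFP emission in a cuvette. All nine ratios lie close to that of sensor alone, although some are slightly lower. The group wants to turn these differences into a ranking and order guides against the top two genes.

Each spectrum sums the light from active and inactive sensor molecules at the moment of reading. It therefore reflects both the candidate and whatever harvesting did to the cells.

Let R be the acceptor-to-donor ratio, and let inactive and active mutant sensors mark its floor and ceiling. A sample's position between them is

P = (R − R_inactive)/(R_active − R_inactive).

A GAP's effect is P_alone − P_candidate. Since a GAP cannot push P much below zero, its largest possible effect is about P_alone. Overexpressed TC10 sensor sits near one in attached HEK293T cells, but trypsinization alone takes it to about zero. Even a powerful GAP then has nothing to lower, so this ranking could simply order noise. Identical harvesting does not help, because it puts every sample on the same floor.

It follows that the knockout choice needs new measurements from attached cells.

1. Transfect cells on coated, clear-bottom plates. Alongside the candidates, include sensor alone, both mutants, p190RhoGAP as a positive control, Rap1GAP1 as a negative control and a sensor-free blank.
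2. After about 48 hours, rinse gently, fix in place with 3.7% formaldehyde for 15 minutes, and wash with PBS. Verify against live attached wells that the window survives fixation.
3. Read several positions per well from below under PBS, exciting near 433 nm and collecting from 450 to 600 nm.
4. Subtract the blank and divide emission at 527 nm by that at 475 nm.
5. Proceed if P_alone is near one and p190RhoGAP lowers it.
6. Compare effects over at least three independent transfections, ideally using both full-length proteins and catalytic domains.

Evidence for the harvesting effect is limited to this sensor and cell line, so confirm it with attached and detached controls. Then choose among reproducible hits, remembering that overexpression establishes neither direct action nor an endogenous role.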